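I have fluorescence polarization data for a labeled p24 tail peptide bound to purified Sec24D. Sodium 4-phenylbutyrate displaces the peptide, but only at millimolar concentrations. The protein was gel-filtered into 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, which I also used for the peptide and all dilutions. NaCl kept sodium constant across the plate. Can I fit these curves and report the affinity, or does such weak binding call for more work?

Dismissing this weak affinity as a buffer artifact would be a mistake. That worry applies when a sample contains abundant acetate, which binds the Sec24 B-site arginines and can compete with carboxylate ligands. Your protein, peptide and dilutions are all in chloride, so that competitor is absent.

Go ahead with the usual analysis. Fit a competitive binding model using the labeled peptide's concentration, its measured Kd and the protein concentration. Report the drug's affinity with its uncertainty and the buffer composition. Millimolar binding is what you should expect from 4-phenylbutyrate.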